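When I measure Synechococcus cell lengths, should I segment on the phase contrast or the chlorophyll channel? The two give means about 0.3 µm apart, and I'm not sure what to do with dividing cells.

Use phase contrast for length, and use chlorophyll to confirm that each object is a pigmented cell. Chlorophyll fluorescence comes from the thylakoids, which lie inside the cell boundary, and its apparent edge moves with pigment content, exposure and threshold. A 0.3 µm difference is unsurprising, especially if chlorophyll gives the shorter value. Don't apply it as a fixed correction, since it can change with strain and growth conditions.

I would image on a 1 to 1.5% agarose pad made in growth medium, with a 100x oil objective and pixels around 65 nm. Segment with MicrobeJ or Omnipose, measure pole to pole along the midline, and keep the settings fixed. Inspect a few dozen outlines per condition, because focus and phase halos can shift the edge too. Chlorophyll is the better choice when debris overwhelms phase, and it helps to separate touching cells. If you need an independent check of the boundary, try a green membrane dye on a subset.

Count a constricted cell as one until the daughters have two distinct poles, then count them as two even if they still touch. Make that an objective rule, for example splitting when the neck falls below a third of the cell width, and check it by eye. Keep dividing cells in the data, since dropping them removes the longest cells and biases the mean downward, but flag them and report their fraction.

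Chlorophyll often separates into two lobes before division finishes, so it may be splitting cells that phase counts as one. Compare the channels on unconstricted cells alone, and if the gap shrinks, that explains part of your difference.

Aim for 200 to 300 cells from each of three independent cultures, show the distributions, and run statistics on the culture means. Sample at the same density and time of day, because both affect Synechococcus length.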